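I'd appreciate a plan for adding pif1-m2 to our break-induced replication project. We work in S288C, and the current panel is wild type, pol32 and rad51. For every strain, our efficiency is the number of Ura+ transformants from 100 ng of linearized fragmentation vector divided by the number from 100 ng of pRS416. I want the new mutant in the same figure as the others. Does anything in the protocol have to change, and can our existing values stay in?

Your protocol can stay as it is, and so can your values.

Adding pif1-m2 causes trouble when the control is a circle carrying a replication origin and a telomere seed. That plasmid can give no transformants in this mutant, although it needs no repair. A laboratory using it has to change controls and measure wild type again, since the choice of circle shifts the calculated efficiency.

Your denominator is already pRS416 in every strain. It has no seed, it carries the same URA3 marker as the vector, and it transforms pif1-m2. With no change of control, there is no shift to separate the earlier measurements from the new ones.

Here is how to proceed.

1. Grow pif1-m2 under your standard conditions, with wild type alongside as you would for any new strain.
2. Make competent cells and divide each preparation into two equal aliquots.
3. Add 100 ng of linearized vector to one and 100 ng of pRS416 to the other, and transform them in parallel.
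4. Plate on medium lacking uracil, incubate as usual, and count the colonies. Adjust for any difference in dilution or volume plated.
5. Divide vector transformants by pRS416 transformants from the same preparation.
6. Repeat with as many independent cultures as you use for the rest of the panel.
7. If your figure shows relative efficiencies, divide the mutant's value by the wild-type value, just as you do for pol32 and rad51.

The wild type in step 1 is your routine check on consistency between days, and its results can join your existing series. You have no need to rebuild that series or to bring in a second circular plasmid. State in the legend that all efficiencies are normalized to pRS416, and plot pif1-m2 on the same axes as the other three strains.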